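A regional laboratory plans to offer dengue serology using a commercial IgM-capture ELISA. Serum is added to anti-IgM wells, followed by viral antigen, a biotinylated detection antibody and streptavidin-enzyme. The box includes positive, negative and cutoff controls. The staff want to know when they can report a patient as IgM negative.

**1. What is wrong with the usual rule of accepting any plate whose controls are in range?**

Controls can skip steps that patient sera need. Those in one chikungunya kit give signal without antigen or detection antibody, so they pass while weak detection antibody turns true positives negative. In this dengue kit, that is a possibility to check by omitting each reagent in turn.

**2. What should the laboratory add?**

Every run needs an independently confirmed dengue IgM serum. Since one serum can pass in a kit that misses most cases, each new kit or lot must also detect several known positives, from weak to strong.

**3. Suppose that serum reads negative while the kit controls pass. What can the report say?**

"The run failed to detect a known positive, and negative results are withheld" is safe. "The detection antibody is defective" goes too far without locating the fault, and "Dengue IgM not detected" would mislead. The laboratory should hold the negatives and retest with another lot or assay.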